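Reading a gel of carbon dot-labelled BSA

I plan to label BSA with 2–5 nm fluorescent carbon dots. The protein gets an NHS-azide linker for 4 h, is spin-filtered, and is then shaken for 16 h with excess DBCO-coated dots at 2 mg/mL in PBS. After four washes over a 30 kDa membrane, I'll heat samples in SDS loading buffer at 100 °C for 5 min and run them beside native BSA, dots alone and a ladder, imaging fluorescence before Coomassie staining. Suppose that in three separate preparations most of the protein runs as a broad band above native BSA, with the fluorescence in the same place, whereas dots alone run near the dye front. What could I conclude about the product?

You could conclude that most of the BSA is covalently labelled with carbon dots, as intended from the click reaction, and that the preparation is reproducible.

Albumin does adsorb to nanoparticles, so retention over the membrane alone would prove little. To explain the gel, however, adsorbed dots would have to stay bound through five minutes of boiling in SDS and then electrophoresis. That treatment unfolds BSA and coats it with detergent, so adsorbed dots should be released and run near the front, leaving BSA at about 66 kDa. Instead, fluorescence and protein move together above that position. The broad band is expected from variation in dot size and number per protein.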